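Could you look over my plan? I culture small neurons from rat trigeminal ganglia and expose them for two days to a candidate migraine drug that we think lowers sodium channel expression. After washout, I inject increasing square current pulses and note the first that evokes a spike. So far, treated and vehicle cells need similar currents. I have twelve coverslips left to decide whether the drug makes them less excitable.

Calling the drug inactive now could be wrong, because abrupt pulses can outrun sodium channel inactivation, letting weakened neurons fire once. Slow depolarization is likelier to expose the loss.

From −60 mV, give every cell 1 s ramps, adding 10 pA per sweep up to 1 nA. First check that most of your rat controls fire within that range. Compare ramp rheobase (the smallest effective current) and the fraction responding, keeping cells that fire only to pulses as "above 1 nA." Also count spikes during 1 s pulses at one through four times pulse rheobase.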